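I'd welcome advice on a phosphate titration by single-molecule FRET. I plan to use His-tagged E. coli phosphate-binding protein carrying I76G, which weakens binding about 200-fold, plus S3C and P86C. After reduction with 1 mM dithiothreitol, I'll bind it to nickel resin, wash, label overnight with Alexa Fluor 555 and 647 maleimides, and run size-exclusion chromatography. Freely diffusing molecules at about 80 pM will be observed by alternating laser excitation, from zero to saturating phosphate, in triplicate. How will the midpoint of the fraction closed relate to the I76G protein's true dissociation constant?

Let's follow the protein through the preparation. Dithiothreitol could consume maleimide or reduce nickel, but 1 mM is mild and we wash it out. Size exclusion removes free dye and aggregates, and alternating excitation lets us reject molecules lacking either dye.

The cysteines and dyes stay, so could they bias closure? A threefold affinity shift needs roughly 2.7 kJ/mol, which is possible in principle. However, these are surface positions away from the buried phosphate site, carrying soluble dyes on flexible linkers. Their negative charge is screened in ordinary salt buffer, so I would expect only a small shift.

Next, water, buffers, glassware and any passivating albumin can contribute phosphate. Roughly micromolar contamination would seriously affect the wild type, whose dissociation constant is around 0.1 µM. Our mutant should be near 20 µM, so it would shift the midpoint by only about 5%. Copurified phosphate should wash away, and 80 pM protein cannot deplete the titrant.

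Finally, weaker binding may allow switching during a millisecond burst. That would blur the two peaks, but mean FRET would still track occupancy, so we can fit that if needed.

We should therefore expect the midpoint to match the I76G dissociation constant to a good approximation, probably within about twofold and in the low tens of micromolar. We take it halfway between the fitted zero-phosphate and saturated plateaus, titrating to about 1 mM at constant pH and ionic strength. Calorimetry on unlabelled I76G in the same buffer would confirm the agreement.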